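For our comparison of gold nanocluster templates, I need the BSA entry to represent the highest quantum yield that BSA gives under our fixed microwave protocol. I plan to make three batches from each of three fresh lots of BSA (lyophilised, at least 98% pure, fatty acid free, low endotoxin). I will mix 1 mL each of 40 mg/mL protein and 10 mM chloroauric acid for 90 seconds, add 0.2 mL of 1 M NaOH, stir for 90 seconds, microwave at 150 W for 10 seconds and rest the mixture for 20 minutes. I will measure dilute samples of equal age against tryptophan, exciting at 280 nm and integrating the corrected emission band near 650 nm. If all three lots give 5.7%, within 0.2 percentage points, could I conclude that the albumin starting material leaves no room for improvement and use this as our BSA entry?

Agreement across nine batches would give you good evidence that your synthesis is reproducible. Uneven microwave heating or one bad bottle could hardly be dominating such a tight result. Dilution limits inner filter effects, equal ageing controls for continued cluster growth, and spectral correction deals with the distance between tryptophan's emission and 650 nm. An error in the reference yield would scale all your values together, leaving their ranking intact.

Your conclusion, though, concerns the best that BSA can do, and all three lots are the same grade. What have they in common that another BSA might not? They have all been stripped of fatty acids. Albumin normally carries these in hydrophobic pockets, where they stabilise its fold against heat and other denaturing conditions. A purity of 98% says little about that, and the cleanest protein need not be the best template.

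This could matter because the protein is both your reducing agent and the shell around the cluster. How it unfolds governs when tyrosines and sulfur groups meet the gold, and how tightly it packs afterwards affects how much excitation is lost as heat. Your strong alkali will loosen either form and might erase the difference. But with only three minutes of mixing and ten seconds of heating, you cannot assume so, and the fatty acids would still be present as clusters form. If defatting lowers the yield, every lot would carry the same penalty. They would agree beautifully at 5.7% while understating BSA, and a rival template could win your comparison undeservedly.

I cannot be sure that fatty acids would raise the yield, but I am sure that these lots cannot exclude it. So no, you could only report 5.7% as the value for this grade. Before fixing the entry, make three batches from a comparably pure BSA that has not been defatted, alongside your present material under the unchanged protocol. Enter whichever is reproducibly higher, name its grade, and describe it as the best of those tested.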